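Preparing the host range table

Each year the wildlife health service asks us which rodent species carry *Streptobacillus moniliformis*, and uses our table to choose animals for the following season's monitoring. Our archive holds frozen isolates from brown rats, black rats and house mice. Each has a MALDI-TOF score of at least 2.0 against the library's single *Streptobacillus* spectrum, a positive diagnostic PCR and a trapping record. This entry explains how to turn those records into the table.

1. **Check the library's coverage before counting hosts.** While close relatives are absent, treat every record as "*Streptobacillus* sp." and move the presumptive name to the notes. Sister species can share enough peaks and primer sites to pass both tests, even where distant relatives score badly. A single misnamed isolate could add a false host and redirect a season's work.

2. **Apply that rule to every animal.** Rats also carry divergent lineages, and one lineage can occupy different hosts, so trapping records cannot confirm a name.

3. **Compare near-full-length 16S sequences with type strains.** Retain the first 300 bases, where differences are concentrated. Look for almost complete identity, because a 97% or 98% threshold would pool separate species.

4. **Place each isolate on a three-gene tree.** Concatenate aligned *groEL*, *recA* and *gyrB*, add type strains and several verified isolates, and run maximum likelihood with bootstraps. Accept only isolates within the species cluster. A strongly supported adjacent branch may be a different species with different hosts.

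5. **Resolve uncertain placements with genomes.** Calculate average nucleotide identity to the type strain in each direction, using 95–96% as the boundary. Leave unmatched isolates unnamed. Biochemistry and G+C content discriminate too poorly to substitute.

6. **Build the table from confirmed isolates.** List a host only if it has at least one. Give other lineages and unresolved isolates their own columns, so that readers do not mistake an unconfirmed host for a negative one.

7. **Add the confirmed spectra to the library.** Test whether the nearest relative separates, using scores and a dendrogram. Once it does, future tables may not need sequencing.

8. **Compare the original calls with the final names.** False matches are sparsely documented and findings differ between labs, so this shows whether our own archive was affected.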